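How can a sensible quality rule remove exactly what you are looking for?

In microbiology, gut bacteria can be sorted by whether a sugar-binding protein sticks to them. Analysts often delete species undetected in the unsorted sample. However, sorting concentrates rare cells, so a real binder may show up only afterward and be deleted as noise.

In RNA imaging, sections are normally judged ready once they turn transparent. Wheat flower sections can image well without ever doing so, probably because clearing spares the cell walls. Each rule treats a usual companion of success as a condition for it.

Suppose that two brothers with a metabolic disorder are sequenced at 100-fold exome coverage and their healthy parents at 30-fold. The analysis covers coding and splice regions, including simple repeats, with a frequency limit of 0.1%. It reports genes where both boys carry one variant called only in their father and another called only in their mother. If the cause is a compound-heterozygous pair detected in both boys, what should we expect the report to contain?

Here too, a usual companion has been made compulsory.

| Candidate | Requirement | True case that fails |
|---|---|---|
| Bacterium | Detected before sorting | Rare binder |
| Section | Transparent | Usable wheat tissue |
| Variant pair | Each allele called in a parent | Pair with an overlooked carrier |

Expect a short, convincing report that may omit the cause. If each carrier is missed independently with probability m, about 2m of true pairs vanish. The analogies cannot supply m, but in sequencing, misses are known to cluster near repeats.

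To avoid the loss, select on the brothers alone, keeping every gene with at least two shared rare heterozygous variants. Bring in the parents to order and phase this longer list. Wherever neither parent has a call, examine their reads: alternate reads like the boys' support inheritance, while sparse coverage settles nothing. Check unrelated samples for the same signal, which would suggest an artifact, and verify the remaining pairs by Sanger sequencing of the family.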